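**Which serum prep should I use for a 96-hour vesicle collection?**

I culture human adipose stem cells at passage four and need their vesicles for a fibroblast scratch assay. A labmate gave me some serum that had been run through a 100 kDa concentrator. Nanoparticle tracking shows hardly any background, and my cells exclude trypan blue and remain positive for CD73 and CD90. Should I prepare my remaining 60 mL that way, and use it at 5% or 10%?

**Best answer**

Neither concentration is a safe bet, and none of your checks shows whether the cells are dividing. That concentrator takes out close to nine tenths of the protein, with a good deal of the growth factor activity. Dye exclusion and markers can stay normal while growth slows. Experience at 10% is mixed, so don't rely on adding more.

Try polyethylene glycol (PEG) precipitation, which gets serum about as clean but costs only around half the protein. Stir 15 mL of sterile 50% w/v PEG 6000 into your 60 mL and refrigerate at 4°C until morning. Spin for half an hour at 1,500 × g, discard the pellet, and sterile-filter the liquid. Make your medium with 5% of it.

Then seed equal numbers in this medium and in 4% untreated serum, which allows for the added volume, and count through 96 hours. Do this before scaling up, as the protocol hasn't been widely replicated.

Your scratch assay also needs PEG-only wells and a mock isolate from cell-free medium, since carryover could affect closure.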